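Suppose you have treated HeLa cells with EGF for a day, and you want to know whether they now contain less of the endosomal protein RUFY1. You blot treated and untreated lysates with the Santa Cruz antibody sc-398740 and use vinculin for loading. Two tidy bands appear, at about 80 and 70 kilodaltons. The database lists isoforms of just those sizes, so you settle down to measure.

Most of you would draw one box around the pair. But when RUFY1 is knocked down in HeLa, this antibody's upper band fades and its lower band stays. The lower one is non-specific, however well its size fits.

Think about what including it costs. If the bands start out equal and the real protein halves, your sum falls by only a quarter.

So box the 80 kilodalton band alone, and keep its neighbor out of your background box too. With bright bands on dark, subtract the background mean from the band mean and multiply by area. Divide by vinculin, then by the average untreated ratio on that blot. Call the answer long-isoform RUFY1, because you haven't measured the total.

The evidence comes from just one cell line, and a trace of short isoform might hide in that lower band, so run a knockdown lane with your own cells and lot. And if another antibody loses both bands on knockdown, by all means add them. Each antibody needs its own test.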